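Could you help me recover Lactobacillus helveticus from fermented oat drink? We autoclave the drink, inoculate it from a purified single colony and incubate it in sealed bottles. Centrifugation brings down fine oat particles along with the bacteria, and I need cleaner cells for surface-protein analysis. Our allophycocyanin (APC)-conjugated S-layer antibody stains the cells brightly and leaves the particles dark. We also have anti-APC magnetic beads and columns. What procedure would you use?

Use ordinary magnetic capture. When a sample holds several species, some can cling to the target and follow it into the eluate despite a specific antibody. That is when a short trypsin digestion between bead binding and the column is useful. Your bottles contain one strain in an autoclaved drink, so there is no second species to release. Digestion would also probably trim the proteins you want to measure.

1. Let coarse oat material settle and strain the suspension so that it will not block the column. Wash the cells and save a little as the input sample.
2. Add the APC antibody and leave it for 15 minutes at room temperature. Wash, spinning at 13,000 × g for 5 minutes.
3. Take up the pellet in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Mix in 10 µL anti-APC particles and hold for 15 minutes at 4 °C.
4. Wash in magnetic separation buffer with the same spin, then resuspend in about 500 µL of that buffer.
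5. Condition a column, place it in the magnet and apply the sample. Save the flow-through, then rinse three times with separation buffer.
6. Lift the column out of the magnet and elute with 500 µL buffer.
7. Count APC-positive cells in the input, flow-through and eluate by cytometry. Many bright cells in the flow-through would suggest too few beads or an overloaded column. Look at the eluate under a microscope for surface staining and leftover oat particles.
8. Wash the recovered cells in protein-free buffer to reduce serum carryover.

Put an uninoculated bottle through the same steps to help identify background from oats and reagents. Antibody and APC will remain on the captured cells, so allow for them when you interpret the protein identifications.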